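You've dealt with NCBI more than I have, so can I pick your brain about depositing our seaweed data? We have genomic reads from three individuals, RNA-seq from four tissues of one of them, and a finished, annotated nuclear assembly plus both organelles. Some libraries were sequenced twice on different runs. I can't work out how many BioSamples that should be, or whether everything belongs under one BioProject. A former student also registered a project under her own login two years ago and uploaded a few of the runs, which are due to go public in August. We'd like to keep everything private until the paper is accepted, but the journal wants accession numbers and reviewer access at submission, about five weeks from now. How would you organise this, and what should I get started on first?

I'd use one BioProject and seven BioSamples: three for the individuals and four for the RNA tissues, with a shared isolate name tying those tissues to their source. Resequenced libraries are just extra runs under the same SRA experiment. The assemblies use the BioSample of the individual they came from.

Start with the student's project, since it will go public automatically and may be the one to keep.

- This week, email sra@ncbi.nlm.nih.gov with the accessions, copying her in. Ask to transfer ownership and postpone release of the project, samples and runs. Reuse her BioSamples where they match.
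- Next, register the remaining samples and get a locus tag prefix. Choose a release date a year away, which you can bring forward.
- By week two, validate the annotation with table2asn and submit the nuclear genome. This is the slow step, often taking weeks, so screen with FCS-GX first, as seaweed assemblies commonly carry bacterial contigs.
- Then upload the remaining reads and submit the annotated organelles, quoting the same BioProject.
- Once the reads are processed, create a reviewer link in the submission portal.

That link shows metadata only, so ask whether the journal needs the files, and share them through a private Figshare link if so. If the genome accession is late, journals often accept the BioProject number at submission. Citing accessions in a preprint can trigger release.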